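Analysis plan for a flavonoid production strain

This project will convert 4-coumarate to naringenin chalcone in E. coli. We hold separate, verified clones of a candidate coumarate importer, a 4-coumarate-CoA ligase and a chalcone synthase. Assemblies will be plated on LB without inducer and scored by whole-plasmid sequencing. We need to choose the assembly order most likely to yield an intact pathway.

Include chalcone synthase on the plasmid by the time the importer and ligase are joined. The smaller two-gene intermediate looks easier, but background expression and trace acids from yeast extract could strand CoA in a thioester the host cannot consume. The synthase releases CoA, and even low activity may keep pace with so little substrate.

We will treat repeated failure of any synthase-free assembly as grounds for redesign. Support for this precaution is qualitative and comes only from benzoate, so we will check it by comparing intact clone recovery with and without the synthase.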